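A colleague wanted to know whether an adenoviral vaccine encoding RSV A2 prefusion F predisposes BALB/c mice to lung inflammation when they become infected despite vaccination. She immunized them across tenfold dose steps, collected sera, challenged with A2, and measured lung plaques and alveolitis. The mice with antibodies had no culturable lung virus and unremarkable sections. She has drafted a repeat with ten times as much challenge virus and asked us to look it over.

The repeat will probably leave her question unanswered. She needs mice with both vaccine-induced antibodies and replicating lung virus, but a potent vaccine protects almost every responder against the matched strain. In cotton rats, a tenfold larger inoculum barely changes this and tends to raise alveolitis even in controls.

She should keep her ordinary inoculum and make two changes together: challenge with a subgroup B strain, and vaccinate at the edge of seroconversion. Switching strains alone falls short because stronger responses cross-protect.

For an A2-based Ad26 vaccine in cotton rats, that means 2×10⁵ to 6×10⁵ viral particles, followed by 10⁵ pfu of RSV B Wash 18537. Those amounts are not established for mice. She should confirm that her B strain replicates in their lungs, then pilot two- to threefold vaccine steps, seeking about three quarters seroconversion. Dividing the number of seropositive, infected mice she needs by their pilot fraction gives the group size.

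She should compare those mice separately with formalin-inactivated vaccine, mock and prior-infection controls, and retain a protective-dose group.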